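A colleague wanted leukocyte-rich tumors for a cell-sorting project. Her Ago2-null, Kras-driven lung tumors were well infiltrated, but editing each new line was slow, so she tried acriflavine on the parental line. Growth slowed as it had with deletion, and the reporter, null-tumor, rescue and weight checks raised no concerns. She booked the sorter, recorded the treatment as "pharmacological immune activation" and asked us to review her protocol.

She followed custom in inferring shared immunity from shared growth, but dosing also exposes the host's immune system. Deletion may triple leukocytes while acriflavine leaves about half the usual number and slows tumors without adaptive immunity.

Before sorting, she should measure CD45+ cells per milligram after about five days of dosing. She should also repeat both controlled comparisons in normal and Rag2-deficient animals. Falling counts, or efficacy that persists where the knockout's disappears, would disqualify the substitution. This pattern has not appeared in every lab, so she needs to test her line.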